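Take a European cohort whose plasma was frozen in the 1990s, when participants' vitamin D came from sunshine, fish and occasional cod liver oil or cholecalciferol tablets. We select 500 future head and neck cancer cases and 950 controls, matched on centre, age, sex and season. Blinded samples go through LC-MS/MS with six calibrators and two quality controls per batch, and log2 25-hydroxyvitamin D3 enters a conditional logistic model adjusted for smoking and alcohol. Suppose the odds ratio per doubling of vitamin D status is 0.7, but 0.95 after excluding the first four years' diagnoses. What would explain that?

The first consideration is whether the assay captures vitamin D status. Sunshine, fish, cod liver oil and cholecalciferol all supply D3, so unmeasured D2 should contribute only a few nmol/L against roughly 50. Such concentrations lie comfortably within a normal calibration range, and the frozen metabolite is stable. Analytical error of roughly 5–10% is small beside a between-person spread of roughly 40%, and it would not single out early diagnoses.

The size of the change is informative. If, for illustration, a quarter of cases arose within four years, their odds ratio would need to be roughly 0.3 to combine with 0.95 and give 0.7. With a standard deviation of about 0.6 doublings, that implies concentrations roughly 25% below those of controls. The metabolite's half-life is two to three weeks, whereas these tumours can develop over years. There is ample time for painful eating, weight loss, inflammation and less outdoor activity to lower it before diagnosis.

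A competing explanation is that one sample becomes less representative with time, diluting real protection. However, the log odds ratio falls from −0.36 to −0.05, a loss of about 85%. Vitamin D levels track moderately well over several years, so drift alone is unlikely to remove that much.

The likeliest explanation is reverse causation: undiagnosed cancer, or the declining health preceding it, lowered vitamin D in those diagnosed soonest. The later estimate gives little support for lasting protection, although its rough interval of 0.75–1.2 allows a modest effect. A direct comparison of early and late matched sets would show how firm the difference is.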